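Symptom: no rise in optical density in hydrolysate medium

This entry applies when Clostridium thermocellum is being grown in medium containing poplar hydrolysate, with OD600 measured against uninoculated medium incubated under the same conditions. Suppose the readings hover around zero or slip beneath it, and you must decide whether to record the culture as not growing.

OD600 combines cell scattering with dissolved color. This organism can lighten poplar medium to below the blank, hiding growth, as indicated by negative values and visible fading, without color measurements. For flat traces, spin culture and blank away from air and promptly compare supernatants against water. If the culture's is lighter, or the trace is negative, try subtracting each sample's own supernatant reading from its whole reading, starting at time zero and including the blank. This is untested here and counts precipitate, so confirm gains by cell counts. Record no growth only if the trace is flat with matching supernatants, or correction reveals no confirmed gain.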